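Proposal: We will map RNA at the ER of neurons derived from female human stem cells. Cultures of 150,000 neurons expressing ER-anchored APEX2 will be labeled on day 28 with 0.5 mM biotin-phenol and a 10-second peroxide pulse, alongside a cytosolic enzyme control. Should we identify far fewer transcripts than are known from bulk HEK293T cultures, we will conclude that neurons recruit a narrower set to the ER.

Review: This inference treats a short list as biology, although the sample is small and the reagent level was originally chosen to detect something else. Such inherited settings can give low recovery, which large samples conceal and small ones expose as missing entries.

The probe concentration here was established for proteins. A bulk culture can afford its modest RNA yield, but 150,000 neurons may not. Rarer transcripts would drop out, imitating the selectivity that you propose to find.

In HEK293T cells, 0.5 mM probe limits RNA yield, and 5 mM biotin-aniline raises it with no evident cost in specificity and little toxicity from the probe alone. Simply adding more of your present probe is unwise, as 5 mM biotin-phenol collects substantially more distant RNA. Neither behavior is established in neurons, so please add a pilot with 0.5 and 5 mM biotin-aniline, each for 30 minutes at 37°C before 10 seconds of 1 mM peroxide. Check viability, and measure recovery of a secretory mRNA and a nuclear transcript. If yield improves and their ratio is maintained, use 5 mM throughout, including the cytosolic control and a HEK293T comparison matched for RNA input.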